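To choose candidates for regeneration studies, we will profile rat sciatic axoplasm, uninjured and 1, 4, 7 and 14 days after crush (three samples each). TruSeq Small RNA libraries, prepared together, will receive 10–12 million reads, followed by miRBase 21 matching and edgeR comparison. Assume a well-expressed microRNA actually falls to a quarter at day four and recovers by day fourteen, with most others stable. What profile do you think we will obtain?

Your comparison follows the same microRNA across time, which takes care of the main library concern. TruSeq ligation favours some sequences strongly, but that preference should be nearly constant among libraries prepared together, so it cancels in the fold change.

Sequencing also measures shares of a pool, so a fall in one abundant species can make others appear to rise. With most microRNAs stable, edgeR's TMM normalisation should handle this well. At 10–12 million reads, a well-expressed species will have ample counts even after a fourfold drop.

Glial RNA in the axoplasm could blunt the dip. If a constant background supplied half of this microRNA's baseline reads, you would see about 0.6 instead of 0.25. Nothing you describe points to that much carryover, although axonal localisation is worth confirming for candidates you pursue.

I expect you to see a dip to roughly a quarter of the uninjured level at day four, a log2 fold change near −2, with a return to about baseline by day fourteen and most other microRNAs flat. With ordinary variation between samples, edgeR should detect it. Days one and seven may be intermediate, but your assumption does not fix their values.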